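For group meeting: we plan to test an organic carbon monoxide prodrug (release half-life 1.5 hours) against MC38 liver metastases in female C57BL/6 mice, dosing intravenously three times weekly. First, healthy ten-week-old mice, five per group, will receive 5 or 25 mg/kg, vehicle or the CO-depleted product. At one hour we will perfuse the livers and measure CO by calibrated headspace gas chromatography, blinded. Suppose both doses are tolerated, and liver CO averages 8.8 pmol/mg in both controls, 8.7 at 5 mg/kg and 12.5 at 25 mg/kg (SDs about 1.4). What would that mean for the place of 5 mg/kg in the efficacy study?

A flat result at 5 mg/kg could simply reflect when we sampled, so we should start with the kinetics. With a release half-life of 1.5 hours, only about 37% of the CO has been liberated at one hour. However, mice exhale CO quickly, clearing half in tens of minutes, while the supply from the prodrug keeps falling. Those rates should give a broad peak somewhere near our sampling time, so a much larger late rise is unlikely. Nor should CO accumulate over the efficacy study, since doses are at least 48 hours apart.

Could we be losing it during perfusion? Some will wash out, and removing blood deliberately discards the hemoglobin-bound pool. Still, 25 mg/kg gives a rise of 3.7 pmol/mg under identical handling, while the depleted product matches vehicle. The assay can therefore see delivered CO, and the carrier is not producing that signal.

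What matters more is how large a rise we should have expected. If exposure scales with dose, 5 mg/kg would add about 0.74 pmol/mg. With five mice per group and SDs of 1.4, the standard error of a difference is about 0.9, giving a 95% interval of roughly minus 2.1 to plus 1.9. That comfortably includes both zero and the proportional rise. Detecting the latter reliably would take nearly sixty mice per group, and would still say nothing about tumor control.

We also have no threshold connecting bulk CO in healthy liver to efficacy. Repeated small pulses could act on circulating immune cells or tumor cells in the sinusoids, and the resulting signaling could outlast the gas. Equally, they could do too little to matter.

We would keep 5 mg/kg as the lower efficacy arm alongside 25 mg/kg and both controls, describing it as tolerated, with any liver increase below this experiment's resolution. We are confident these numbers cannot justify dropping it, although whether it works remains open until we measure metastatic burden.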